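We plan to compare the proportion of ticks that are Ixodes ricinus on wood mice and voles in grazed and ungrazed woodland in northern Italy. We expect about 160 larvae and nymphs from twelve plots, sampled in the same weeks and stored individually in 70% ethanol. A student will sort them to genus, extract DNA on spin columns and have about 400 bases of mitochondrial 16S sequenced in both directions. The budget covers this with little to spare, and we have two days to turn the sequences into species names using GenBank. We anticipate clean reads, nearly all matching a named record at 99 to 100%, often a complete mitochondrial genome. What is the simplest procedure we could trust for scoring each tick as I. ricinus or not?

The tempting procedure is to accept each top BLAST hit, so consider how a 99 to 100% match could mislead you.

Clean reads in both directions largely dispose of sequencing error. This fragment also separates I. ricinus from the likely alternatives on rodents, including I. trianguliceps and I. acuminatus. It does not reliably separate it from I. inopinatus, so your category must include inopinatus-like haplotypes.

The name on the record is the remaining weakness. GenBank names come from submitters, and a misidentified tick gives just as perfect a match as a correctly identified one. A complete mitochondrial genome offers more sequence, but no assurance of identity. Sorting only to genus would not catch such an error, and one wrong label on a common haplotype could misclassify dozens of ticks, creating or erasing a grazing effect. I cannot say that your matches will be mislabelled, but checking costs only hours.

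I would trim the consensus sequences, collapse them into unique haplotypes and BLAST each once. Align them with a few references for each plausible local Ixodes species, taken from independent submitters and preferably from morphologically identified adults, then build a quick neighbour-joining tree.

Score a tick as I. ricinus when its haplotype falls within the well-supported group containing those independent ricinus references, and as not ricinus when it falls clearly outside, whatever its top hit is called. Leave failed or ambiguous sequences unscored and report their number by treatment.

I expect a few well-separated groups and am confident that nearly all your ticks can be scored this way within a day, with no further sequencing.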